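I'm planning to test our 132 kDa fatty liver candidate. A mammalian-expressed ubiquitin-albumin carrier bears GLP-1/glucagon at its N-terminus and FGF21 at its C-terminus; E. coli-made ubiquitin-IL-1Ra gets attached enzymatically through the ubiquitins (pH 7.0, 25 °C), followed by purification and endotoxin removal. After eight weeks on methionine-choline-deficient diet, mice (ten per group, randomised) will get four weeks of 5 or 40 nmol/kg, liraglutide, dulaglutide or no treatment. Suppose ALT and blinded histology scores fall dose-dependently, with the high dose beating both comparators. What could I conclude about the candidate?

A convincing result could still mislead if the liver improved because the mice ate less of the injurious diet. GLP-1 activity suppresses appetite, and neither randomisation nor blinded scoring separates that from direct liver action. However, eating less does not restore methionine or choline, and the two comparators share the appetite effect. Reduced intake would explain the advantage only if the candidate suppressed feeding considerably more. It is a possible contributor but an unlikely complete explanation, and intake records with a pair-fed group would measure it.

A second possibility is that the IL-1Ra arm is inactive or detaches in vivo while the remaining protein supplies the benefit. Every planned comparison would look the same, because FGF21 and glucagon activity could plausibly outperform GLP-1 agonism without it. Ubiquitin-cleaving enzymes are mainly intracellular, so wholesale cleavage in plasma is not the default expectation. This uncertainty limits attribution to particular components without undermining the efficacy of the preparation.

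The supported conclusion is that the candidate dose-dependently reduces liver injury and the scored lesions in established diet-induced steatohepatitis, and that 40 nmol/kg outperforms liraglutide and dulaglutide at the regimens tested. The result would not establish synergy, a contribution from all four activities, or superiority at matched exposure. Claiming reversal requires week-eight histology, and claiming antifibrotic activity requires collagen measurements. Because these mice lose weight and lack the insulin resistance typical of human disease, the next test should use an obese, insulin-resistant model and include the carrier without IL-1Ra.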